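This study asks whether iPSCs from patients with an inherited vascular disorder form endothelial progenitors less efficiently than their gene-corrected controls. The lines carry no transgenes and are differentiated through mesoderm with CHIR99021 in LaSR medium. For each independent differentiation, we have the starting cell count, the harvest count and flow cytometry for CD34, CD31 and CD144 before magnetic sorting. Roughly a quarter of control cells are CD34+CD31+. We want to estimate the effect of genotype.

We first considered whether the modest purity calls for a different medium. That concern arises when inducible ETV2 converts pluripotent cells directly. There, insulin-containing LaSR can perform poorly, and inducing a nearly confluent layer in plain DMEM/F12, then expanding the survivors, can remove the need to sort. Reports differ among labs, so anyone using that route should compare media on their own line.

Our cells have no ETV2 transgene and pass through mesoderm, a route for which LaSR is suitable. A mixed population before sorting is expected. We will therefore retain the medium and the sort, and analyze the data conventionally.

We will gate live single cells and set thresholds with fluorescence-minus-one controls. The primary outcome is the CD34+CD31+ fraction before sorting. Yield is that fraction multiplied by the harvest count and divided by the starting count. We will calculate patient-minus-control differences within each batch, average them for each isogenic pair, and report the mean across pairs with a 95% confidence interval.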